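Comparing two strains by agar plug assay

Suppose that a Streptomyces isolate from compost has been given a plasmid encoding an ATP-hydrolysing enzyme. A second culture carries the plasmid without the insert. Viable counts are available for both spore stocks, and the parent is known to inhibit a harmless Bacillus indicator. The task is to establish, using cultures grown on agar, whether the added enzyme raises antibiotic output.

Compare the strains at about 10³ spores per plate, and resist adding more to obtain a lawn. Crowding can induce antibiotic production by itself, probably because nutrients run out sooner. A densely plated control then behaves much like the ATP-drained strain, and by 10⁵ spores their zones may look alike although their products still differ.

1. Pour exactly 20 mL of R2YE into each 9 cm dish, since volume fixes the food available per spore. Omit the added phosphate, which leaves about 1 mM. Extra phosphate is a poor way to quiet the control, because 5 mM can repress both strains.
2. Adjust each stock to 10⁴ viable spores per mL and spread 100 µL.
3. Prepare further plates with 10⁴ and 10⁵ spores. Support for the density effect is limited and differs among laboratories, so use this series to see whether and where your control turns on.
4. Incubate at 28 °C. At 72 hours, cut plugs from areas of similar coverage and assay them. Sample an unfamiliar strain at 48 and 96 hours too.
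5. Dry and weigh mycelium from parallel cultures on cellophane. ATP drain can increase growth, which may explain part of a larger zone.
6. Select a density and time that give reproducible growth of both strains and small control zones, then confirm the result independently. If the control is already strongly active, reduce the inoculum or sample sooner.

Zone diameter follows roughly d = a + b·log₁₀(C), where C is concentration. The production ratio is therefore about 10^(Δd/b), where Δd is the difference in diameter. Obtain b from a dilution series of extract, assuming that both strains make similar active compounds. Similar zones can hide tenfold or greater differences in individual compounds, so analyse mycelium and agar extracts on a single LC-MS instrument before concluding that nothing changed.

Sparse plating serves to expose differences between strains. Dense plates may still be better for harvesting compounds.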